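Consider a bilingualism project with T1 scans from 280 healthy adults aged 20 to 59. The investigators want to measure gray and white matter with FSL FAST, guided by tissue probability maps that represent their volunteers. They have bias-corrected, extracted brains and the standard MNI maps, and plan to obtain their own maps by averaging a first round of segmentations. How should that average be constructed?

As a simple model, write person i's estimated gray matter fraction at an aligned voxel as gᵢ = tᵢ + b + eᵢ, where t is truth, b is shared bias, and e is random error. Then mean(g) = mean(t) + b + mean(e). Adding participants shrinks only the last term.

MNI priors contribute to b even when they merely initialize FAST. The first round must therefore use no priors, followed by inspection for remaining shared errors.

Because mean(t) changes with age, average within five- or ten-year bands. Because voxels must correspond, give each band a template: normalize gray matter intensity, align rigidly to MNI, average, and iterate coarse-to-fine nonlinear registration and averaging until the root mean square change settles. Warp the native partial volume maps accordingly and take each tissue's mean.

For these means to inform the final labels directly, they must remain in the fit. Register them to each person and resegment using `-A` (priors), `-a` (transform), and `-P` (continued use).

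This argument does not give the size of b. Estimate the remaining error against held-out manual labels.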